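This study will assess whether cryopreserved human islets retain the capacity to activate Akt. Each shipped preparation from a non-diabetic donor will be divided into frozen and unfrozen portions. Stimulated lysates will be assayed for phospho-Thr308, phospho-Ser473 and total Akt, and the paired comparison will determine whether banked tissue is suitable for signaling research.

The primary endpoint will be phospho/total Akt at each site, relative to matched vehicle, after 90 minutes with 100 ng/mL IGF-1 plus MSDC-0160 in serum-containing medium. The lowest effective concentration among 10, 20 and 50 µM will be used.

Ligand alone could conceal freezing damage, because even unfrozen shipped islets often resist insulin and IGF-1, partly through ongoing mTOR/S6K1 feedback. MSDC-0160 attenuates that feedback and can recover the response.

As reports conflict, single-agent arms will verify the need for cotreatment. If unfrozen islets consistently respond to IGF-1 alone, that stimulus will become primary.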